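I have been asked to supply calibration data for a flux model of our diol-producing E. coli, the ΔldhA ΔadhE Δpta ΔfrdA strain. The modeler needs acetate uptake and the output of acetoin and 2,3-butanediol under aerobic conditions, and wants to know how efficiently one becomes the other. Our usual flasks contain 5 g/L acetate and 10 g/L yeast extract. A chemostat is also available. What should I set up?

The medium matters more than anything in the fitting. This strain grows well on yeast extract and makes almost as much diol from it alone as with acetate present. If I divide titer by acetate consumed, the model will be fitted to a conversion that barely occurs. Subtracting an acetate-free culture would correct the number but leave almost nothing to fit. I need conditions in which acetate really raises production.

First, I will make defined medium with 5 g/L acetate and 0.88 g/L aspartate, which is 1.15 g/L of the monosodium salt monohydrate. Aspartate goes in once, at the start. The strain cannot grow at this acetate level without amino acids, and neither a half dose nor malate, succinate or oxaloacetate is an adequate replacement.

Second, I will add vitamins, in mg/L: thiamine hydrochloride 4.5, nicotinic acid 7.5, calcium pantothenate 6.8, pyridoxine hydrochloride 1.75, riboflavin 0.53, biotin 0.075 and folic acid 0.05.

Third, I will inoculate washed cells into three complete flasks and three lacking only acetate, then follow biomass, acetate, aspartate and both products.

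Fourth, I will sum acetoin and butanediol at each time and subtract the control mean. I should expect only around 0.25 g/L net, with background making up nearly a third of the total, so my standards must cover low concentrations. Net yield is that difference divided by acetate consumed.

Fifth, I will give the modeler the rates from both conditions, with aspartate as its own carbon input. The difference measures what adding acetate does, without tracing individual atoms.

A steady state would be convenient, but production largely vanishes in a substrate-limited chemostat fed acetate and aspartate. I will calibrate on the six defined-medium batch flasks.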